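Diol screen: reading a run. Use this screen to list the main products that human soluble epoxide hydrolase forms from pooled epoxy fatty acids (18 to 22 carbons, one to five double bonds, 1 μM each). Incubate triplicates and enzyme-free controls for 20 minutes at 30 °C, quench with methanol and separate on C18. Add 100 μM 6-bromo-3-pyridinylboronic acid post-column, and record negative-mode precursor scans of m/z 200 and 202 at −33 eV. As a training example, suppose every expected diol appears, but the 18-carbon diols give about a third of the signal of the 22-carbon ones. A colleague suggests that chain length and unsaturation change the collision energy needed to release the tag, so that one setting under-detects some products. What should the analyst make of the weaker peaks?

Every product carries the same cyclic boronate, and the m/z 200 and 202 fragments come from breaking the same bonds, whatever the rest of the chain looks like. The tagged ions also differ in mass by only roughly 10%, so one setting delivers similar energy to all of them. Chain length or a nearby double bond may move the optimum by a few electronvolts, but fragment yield usually has a broad maximum, making a threefold loss from this cause unlikely.

To spoil this screen, the mismatch would have to hide a main product, and here every expected diol appears. Count the weaker peaks as products when the two bromine channels co-elute at about equal intensity, with precursors two mass units apart, and the triplicates clearly exceed the enzyme-free controls. Peak size reflects tagging and ionization efficiency as well as turnover, so a third of the signal need not mean a third of the amount. List the 18-carbon diols alongside the others and keep the setting at −33 eV.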